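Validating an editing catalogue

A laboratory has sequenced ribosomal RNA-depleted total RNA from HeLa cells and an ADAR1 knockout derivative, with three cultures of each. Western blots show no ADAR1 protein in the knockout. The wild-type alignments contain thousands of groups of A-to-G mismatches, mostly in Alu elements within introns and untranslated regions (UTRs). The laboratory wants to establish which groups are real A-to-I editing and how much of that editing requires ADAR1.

The essential control is an ADAR1/ADAR2 double knockout. Nuclear ADAR2 also edits Alu repeats, and even in non-neural cells it can sustain nearly half of a typical cluster's editing, mainly in introns and across most edited transcripts. Rejecting whatever survives ADAR1 loss therefore discards real editing.

1. Delete ADAR2 in the ADAR1 knockout, and sequence all three genotypes with the same library method.
2. Discover clusters in the pooled wild-type replicates. Merge regions of the same mismatch type within 100 nucleotides, initially requiring five sites per cluster. If strand is ignored, count both A-to-G and T-to-C.
3. Process C-to-T and G-to-A identically as noise controls.
4. Recount the same regions in every genotype as E = G/(A+G) over reference adenosines. Set poorly covered regions aside as unevaluable.
5. Accept a cluster when 1 − E(double)/E(wild type) is at least 0.85, regardless of the single knockout. Essentially unchanged clusters are false, and intermediate ones are ambiguous.
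6. Tune the thresholds until control transitions make up only a few percent of retained clusters.
7. Calculate the ADAR1-dependent share as [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and UTRs. The remainder is what ADAR2 sustains alone, which may differ from its contribution when ADAR1 is present.
8. Call clusters afresh in each knockout, because accepted clusters lack double knockout signal by definition. The excess of editing-type transitions over controls should disappear in the double knockout.

Evidence on the size of the residual is limited, and laboratories report mixed results. Check yours from the excess that step 8 leaves in the single knockout. Cells with little ADAR2 and libraries of mature mRNA may retain far less.

Until a double knockout is available, label reproducibly reduced calls ADAR1-dependent, leave persistent calls unresolved unless variants or misalignment explain them, and report precision as bounds. Evaluate isolated sites separately, since the five-site filter excludes them.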